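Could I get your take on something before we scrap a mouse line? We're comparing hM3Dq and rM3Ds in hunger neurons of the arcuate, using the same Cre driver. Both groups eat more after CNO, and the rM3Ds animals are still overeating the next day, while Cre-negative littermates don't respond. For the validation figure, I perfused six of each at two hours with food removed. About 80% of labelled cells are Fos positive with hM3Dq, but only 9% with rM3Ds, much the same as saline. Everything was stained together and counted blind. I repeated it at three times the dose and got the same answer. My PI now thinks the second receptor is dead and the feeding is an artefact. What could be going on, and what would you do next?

Keep the line. In AgRP neurons, Gs signalling from rM3Ds can raise pCREB and drive days of feeding without detectable Fos, so more CNO needn't help. Your Cre-negative controls also argue against a CNO artefact.

1. Stain spare sections for pCREB and compare the percentage of labelled cells positive with saline. Two hours is suitable, though hM3Dq may show no rise. Fasting raises pCREB, so if saline counts are high, repeat in freely fed mice early in the light phase, with a 20 hour fasted group as a positive control. Phosphorylated PKA substrates at 15 to 30 minutes are a fallback.
2. Confirm the feeding with a CNO and saline crossover in Cre-positive mice, allowing a week of washout.
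3. If staining is ambiguous, image a cAMP sensor in slices, with forskolin as a positive control. Don't rely on depolarisation, which may be absent.

I'd only doubt the receptor if cAMP stays flat too. Otherwise, use pCREB or cAMP for your rM3Ds validation figure, keeping Fos for hM3Dq.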